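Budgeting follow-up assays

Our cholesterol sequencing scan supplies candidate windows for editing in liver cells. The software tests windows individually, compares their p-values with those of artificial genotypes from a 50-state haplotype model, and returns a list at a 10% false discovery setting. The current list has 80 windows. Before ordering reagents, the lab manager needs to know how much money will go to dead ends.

1. Do not assume eight duds. Hidden Markov model knockoffs paired with marginal p-values can overshoot the target, for common and rare variants alike.
2. Reselect using sequential regression knockoffs, which control errors better with these scores.
3. Put hundreds of traits simulated from our genotypes through the entire pipeline, because calibration depends on generator and score together. Average the false fraction, entering zero for empty selections.
4. If the target holds, budget for roughly 10% of the new list being false. Otherwise use the simulated rate, since no general correction factor is known.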